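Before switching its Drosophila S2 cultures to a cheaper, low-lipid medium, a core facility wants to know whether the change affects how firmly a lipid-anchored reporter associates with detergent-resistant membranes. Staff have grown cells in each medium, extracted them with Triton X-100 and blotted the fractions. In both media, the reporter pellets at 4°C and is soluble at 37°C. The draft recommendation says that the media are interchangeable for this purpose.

Start with what makes the bands. If a fraction f of the reporter resists extraction, equal loading gives a pellet band proportional to f and a soluble band proportional to 1 − f. Their ratio is f/(1 − f).

As temperature rises, f passes from a high plateau through a transition to a low plateau. Loosening the association brings the transition earlier. Yet any two transitions lying well inside the interval from 4 to 37°C produce almost identical bands at its ends. The existing blots therefore cannot establish equivalence. The cultures separate where normal association is just beginning to fail, because weaker association will already have yielded. That gives the procedure.

1. Extract standard-medium cells over several temperatures and pick the onset of dissolution. Center the search on 20°C, although that value has little backing and may not suit insect cells. Fix temperature and timing before comparing media.
2. Grow at least three independent reporter cultures per medium, plus cytosolic GFP controls. Wash mid-log cells and divide them among 4°C, the chosen temperature and 37°C.
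3. Resuspend at 10⁷ cells/mL in 150 µL of temperature-equilibrated PBS containing 1% Triton X-100. Hold for 10 minutes in a controlled block, since drift within the transition changes f.
4. Centrifuge at 1,000 × g for 5 minutes. Keep the supernatant and take up the pellet in 150 µL of extraction buffer.
5. Clear the supernatant at 17,000 × g for 10 minutes at its extraction temperature.
6. Give each fraction 50 µL of 4× sample buffer, heat for 5 minutes at 95°C, and blot 35 µL.
7. Subtract background, calculate pellet/soluble ratios, and apply Welch's t-test at the chosen temperature.

Pelleted cytosolic GFP suggests poor lysis or carryover. Reporter remaining insoluble at 37°C suggests aggregation or cytoskeletal binding, which makes the assay unsuitable. Confirm membrane localization microscopically. A drop at the middle temperature alone then indicates association that persists but is weaker, with its cause and its meaning for living rafts still open.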